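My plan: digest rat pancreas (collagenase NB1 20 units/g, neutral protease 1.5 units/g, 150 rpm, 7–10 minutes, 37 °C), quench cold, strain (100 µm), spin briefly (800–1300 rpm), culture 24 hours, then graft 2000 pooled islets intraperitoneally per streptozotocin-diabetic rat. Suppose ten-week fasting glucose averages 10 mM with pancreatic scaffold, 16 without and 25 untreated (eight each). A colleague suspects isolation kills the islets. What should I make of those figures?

Isolation always costs some islets, so the question is whether that damage could produce these figures. It would have to leave the grafts essentially useless, or fall more heavily on one transplanted group than on the other.

The procedure gives little reason to expect wholesale killing. Seven to ten minutes at 37 °C is a short digestion, the cold quench sharply slows the enzymes, and brief spins at these speeds give roughly 100–300 g in a typical bench rotor, which islets tolerate. The 100 µm strainer mainly determines which sizes of islet are recovered. Badly injured islets tend to fragment during the 24 hours of culture, so those counted for grafting are mostly survivors.

The glucose values also argue against it. Dead islets could release their stored insulin for a short while, but they could not hold fasting glucose 9 mM below that of untreated rats ten weeks later. That difference points to living, secreting tissue even without the scaffold.

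Nor would the damage be unequal. The islets are pooled and each rat receives 2000, so both groups start with the same mixture of healthy and stressed cells. Shared injury could reduce the effective dose and help explain why neither group reaches normal fasting glucose, roughly 4–6 mM, but it cannot create a gap between them. If the scaffold helps stressed islets recover, that is part of its benefit.

I would therefore read the figures at face value, provided the differences stand clear of the scatter among the eight rats per group. Free islets give partial control, lowering glucose from 25 to 16 mM, and grafting them with scaffold lowers it by a further 6 mM. The isolation yields functioning islets, and the scaffold improves the outcome substantially without fully correcting the diabetes.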